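What does "specific" actually promise? I have been reading about the synapsin promoter, used to confine gene delivery to neurons. In newborn gerbil cochleae it can also drive expression in most inner hair cells, possibly because of high local dose. Thin sections contain so few of those cells that this is easily missed.

Fly geneticists face something similar when they recognise mutant lineages by the loss of a repressor of fluorescence. Central brain stem cells can shut that repressor off without losing it, probably epigenetically, and pass as mutants. I see no shared mechanism, only two rules applied beyond the places where they were shown to hold.

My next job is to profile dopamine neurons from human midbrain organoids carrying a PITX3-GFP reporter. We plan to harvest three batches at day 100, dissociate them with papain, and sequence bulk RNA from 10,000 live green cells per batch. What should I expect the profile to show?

Again, one reporter is naming cells in new surroundings, and whatever else turns it on will be absorbed into the result. PITX3 corresponds to the synapsin promoter, and any green non-dopamine neurons to the hair cells or false mutants. Pooling would hide them even better than thin sections do. I expect TH enrichment, but possibly with weakened dopamine signals and extra glutamate or GABA transcripts that I could mistake for immaturity.

I have a concrete reason for suspicion. Mouse Pitx3-eGFP also marks neurons low in dopamine transporter, only about half of them dopaminergic, and adult isolation can turn this tenth of the labelled population into a majority. Those proportions may not apply to organoids. I will therefore section some from each batch and count GFP, TH and SLC6A3 overlap. From the others I will index-sort and sequence single cells, sum those co-expressing TH, SLC18A2 and SLC6A3, keep transporter-low clusters apart, and compare each group's share with the sections.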